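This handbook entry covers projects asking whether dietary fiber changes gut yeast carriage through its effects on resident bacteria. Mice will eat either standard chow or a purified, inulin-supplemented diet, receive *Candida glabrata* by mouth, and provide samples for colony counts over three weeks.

1. **Leave antibiotics out.** They would disrupt the bacteria under study, and untreated, chow-fed mice can hold about 10³ CFU/g in the cecum at three weeks.
2. **Pilot a few cages on each diet.** Carriage is known in chow-fed C57BL/6J females given ATCC 2001-background yeast, so purified diets need checking. Chow does too, because some labs see clearance within two weeks.
3. **Gavage acclimated eight-week-olds once with 10⁸ viable cells.** Use filter tops, and cage saline controls apart to reveal contamination.
4. **Sample stool twice weekly and the cecum on day 21.** Early positives may only reflect transit.
5. **Include undiluted homogenate on chromogenic Candida agar.** Dilution hides sparse carriage. CFU/g equals colonies × dilution factor × homogenate volume ÷ (volume plated × grams sampled).
6. **Record the proportion positive beside log CFU/g.** Clearance is a real outcome when the dose was viable and plating sensitive.
7. **Decide on day 21.** Launch the comparison once most chow-fed mice hold a plateau, however modest, and controls remain negative.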